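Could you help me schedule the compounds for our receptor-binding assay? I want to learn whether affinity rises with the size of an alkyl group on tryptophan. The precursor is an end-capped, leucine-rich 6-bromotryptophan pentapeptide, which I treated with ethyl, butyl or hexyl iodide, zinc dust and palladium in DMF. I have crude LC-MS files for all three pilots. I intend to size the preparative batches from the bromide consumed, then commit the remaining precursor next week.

Settle the solvent before committing that precursor. Hydrophobic peptides can dissolve poorly in neat DMF, stall and lose bromine. Bromide consumption counts that loss as success, so you could run short of every analogue.

First, reintegrate the pilots at 220 nm, separating product, bromide and debrominated peptide, which lies 78 Da below the bromine-79 precursor.

If product is low, check dissolution at working concentration in anhydrous 3:2 DMF/DMSO. DMSO dissolves such peptides and the coupling tolerates it, but it works best as the minority solvent. The ratios rest on one peptide, so pilot 3:1 alongside if you can.

Under argon, combine 4.4 equivalents of acid-washed, dried zinc and 10 mol% Pd(amphos)2Cl2. Add solvent, four equivalents of iodide and the degassed peptide solution. Purge, seal and stir vigorously at 40 °C for 24–48 hours.

Aim for 80–90% product and under 10% debromination, then size the batches from isolated pilot yields. Purify by reversed-phase HPLC and check by NMR, since leftover unalkylated peptide could distort your affinity ranking.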